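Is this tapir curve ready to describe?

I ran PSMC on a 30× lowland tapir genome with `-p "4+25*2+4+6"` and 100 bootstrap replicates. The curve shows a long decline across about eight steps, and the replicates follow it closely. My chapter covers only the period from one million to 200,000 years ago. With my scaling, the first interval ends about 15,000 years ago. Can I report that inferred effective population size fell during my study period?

Best answer: A hasty reply would call your decline suspect because you tried only one interval pattern. That worry belongs to the young end of a curve, where splitting the first interval can either erase or create a false spike, so that each genome needs unsplit and split runs compared.

Your window stops at 200,000 years ago, far older than that interval, and the decline spans many steps. Keep the run you have. Report the decline with its bootstraps, and state the mutation rate and generation time behind the dates.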